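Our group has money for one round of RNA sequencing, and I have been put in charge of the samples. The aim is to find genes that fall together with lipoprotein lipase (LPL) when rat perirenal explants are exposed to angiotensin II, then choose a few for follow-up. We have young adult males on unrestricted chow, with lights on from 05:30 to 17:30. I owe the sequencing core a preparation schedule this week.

The whole gene list depends on LPL actually falling in these explants. If it does not, deeper sequencing will not rescue the question, and I could spend the budget on tissue in which the relevant pathway is quiet.

That makes the hour of dissection my biggest decision. The inhibitory signal seems to travel through phospholipase C β4 (PLCβ4), whose protein is high from mid-light until dark. It is tempting to think that freshly fed dawn rats would be ideal, yet their fat can show no LPL suppression at all. An 08:00 start would be only two and a half hours into their day, and I have no grounds for trusting it. Adding six hours to 05:30 gives me 11:30.

1. I will book the first euthanasia for 11:30, with the others close behind and all times entered in the sample sheet.
2. I will mark the cages so that nobody removes chow or water, even for transport. An overnight fast could undo the benefit of the timing.
3. Because the window is not firmly established, I will run a qPCR pilot at 05:30 and 11:30. For each donor, I will take LPL Ct minus reference Ct, then treated minus vehicle, giving ΔΔCt. Fold change is 2^(−ΔΔCt). Comparing ΔΔCt between the hours checks my choice, and its spread helps me plan replication.
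4. For the real samples, I will promptly isolate perirenal fat alone, freeze some, and split the rest between vehicle and a deliberately high 1 µM dose for 18 hours. Preincubation will never vary.
5. I will confirm suppression across the batch before ordering libraries. If it is missing, I will look at timing, feeding and PLCβ4 protein, and bypass that enzyme in fresh explants with 10-100 nM phorbol myristate acetate.
6. I will analyze the sequencing with samples paired by rat, and describe the candidates as applying to fed males at this hour. Other genes may have different windows.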